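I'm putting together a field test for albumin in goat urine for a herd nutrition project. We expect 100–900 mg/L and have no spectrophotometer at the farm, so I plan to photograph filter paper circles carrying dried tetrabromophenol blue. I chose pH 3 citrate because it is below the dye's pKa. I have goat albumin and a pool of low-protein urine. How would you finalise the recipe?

Make pH 4 your first candidate, then find out how much buffer the urine demands. Choosing from the pKa protects a yellow background, yet on paper it can forfeit a two- to threefold gain in slope.

Dry 250 mM citrate and 5–10 mM dye onto the circles one after the other. Prepare pH 3 and pH 5 versions too, and calibrate them side by side in triplicate, measuring the red channel 15 minutes after loading. Judge them on gradient, usable range and detection limit (3.3 intercept standard deviations divided by the gradient's magnitude), without penalising background colour itself.

Do this in both saline and pooled urine. Goat urine is usually alkaline and can overcome the citrate, giving falsely high values. If it does, test 500 mM at pH 4 against 250 mM at pH 3. The lower pH may legitimately win here. Use only the strength you need, since surplus citrate dulls the response.

This guidance comes from limited bovine albumin work, so finish by recovering known additions from several individual goats' samples.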